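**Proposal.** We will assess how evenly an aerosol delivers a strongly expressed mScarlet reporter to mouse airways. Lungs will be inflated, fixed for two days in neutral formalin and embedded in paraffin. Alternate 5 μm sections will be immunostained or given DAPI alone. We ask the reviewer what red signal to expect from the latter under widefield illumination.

**Review.** Those slides carry a concentrated target that has been through a destructive treatment, and such targets often stay detectable because a fraction suffices. Collagen IV, for instance, remains prominent in mass spectra after collagenase digestion, probably through its resistant ends. Here, leftover mScarlet could light up the airways. Treating that as background would discard real signal and hide a quicker assay.

Do not count on a blank: strongly expressed mScarlet, like TagGFP2, can fluoresce after this processing. Findings are inconsistent between labs, so test a known positive first. Dewax, rehydrate, mount with DAPI and image, taking background from reporter-negative lung. If an immunostained neighbour shows the same distribution, survey the rest directly, holding adjacent sections for staining wherever signal is faint or absent.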